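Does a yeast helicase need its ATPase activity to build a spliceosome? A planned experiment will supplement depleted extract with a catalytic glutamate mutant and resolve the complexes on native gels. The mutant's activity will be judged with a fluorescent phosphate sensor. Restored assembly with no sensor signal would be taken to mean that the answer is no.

Each ATP split yields one ADP, so total cleavage equals released ADP plus bound ADP. The sensor registers only liberated phosphate. Silence therefore leaves room for one cleavage per helicase, which might suffice for assembly.

To capture both terms, follow a single turnover of alpha-labelled ATP, denaturing samples before measuring ADP/(ADP + ATP). Test wild type, mutant and a binding-deficient control, with and without splicing complexes. If the mutant outproduces the control, withhold that "no" and first try stalled complexes with buffer, ATP or non-hydrolysable AMP-PNP.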